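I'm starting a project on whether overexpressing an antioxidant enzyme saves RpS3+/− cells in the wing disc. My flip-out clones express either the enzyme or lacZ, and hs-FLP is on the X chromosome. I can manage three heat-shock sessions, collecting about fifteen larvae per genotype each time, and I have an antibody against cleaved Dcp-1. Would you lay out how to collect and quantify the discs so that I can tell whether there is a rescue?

The most important choice comes before dissection: compare larvae of the same sex. RpS3+/− cells hold considerably more of the pouch in females than in males. If your enzyme sample happens to contain more females than your lacZ sample, an inactive enzyme could seem to rescue.

1. Heat-shock both genotypes side by side in all three sessions. Coverage varies between sessions even within a sex, so each needs its own lacZ controls.
2. Sex each larva by its gonads. The testes are large, clear ovals in the posterior fat body, whereas the ovaries are much smaller. With fifteen larvae per group, I would use females throughout. If you keep males too, process and analyse them separately.
3. Stain for Dcp-1 and image the entire thickness of the pouch, since dying cells tend to sink basally.
4. Calculate each disc's coverage as clone area divided by pouch area. Compare enzyme with lacZ within sex, treating session as a block.
5. Define the border as loser cells within 8 µm, about two cell diameters, of winners. Divide apoptotic border cells by all border cells, then do the same for clone centres. Border death is fairly stable across sessions and has no detectable sex difference.
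6. Interpret the measures jointly. More coverage with less border death supports rescue from competition. A coverage change alone suggests growth. Less death without extra coverage is also possible, so area alone could miss real protection.
7. If you worry about the X-linked FLP, try neutral clones and an autosomal FLP. Expect the sex gap to vanish with the former and remain with the latter.

Only one laboratory has documented this gap, so gauge its size using male and female lacZ larvae from one vial. Its mechanism is unresolved, so report it as lower male coverage without claiming fiercer competition.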